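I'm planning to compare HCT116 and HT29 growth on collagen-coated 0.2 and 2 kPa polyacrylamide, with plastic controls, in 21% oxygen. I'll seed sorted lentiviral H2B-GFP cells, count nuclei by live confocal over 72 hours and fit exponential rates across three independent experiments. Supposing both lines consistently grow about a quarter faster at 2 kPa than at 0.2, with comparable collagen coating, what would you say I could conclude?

Let's start with what we're measuring. The slope of log nuclear count against time gives us net growth, meaning division minus death and detachment. If we take a rough doubling time of 30 hours on the softer gel, a rate a quarter higher makes it 24 hours. Over 72 hours, we get about fivefold versus eightfold expansion, which is a comfortable gap to resolve.

Could the label be responsible? Lentiviral integration and a tagged histone can alter proliferation, and heavy expression can slow cells. But we put the same sorted population on both gels, so any general cost applies to both. To manufacture our result, the label would have to slow growth by about 20% specifically at 0.2 kPa, in two different lines. H2B-GFP is usually well tolerated, and a sorted pool averages over integration sites, so that is unlikely. At most, we might expect a small shift from the parental lines' absolute rates.

Could we be undercounting on the soft gel, where cells tend to round up and cluster? Missing a constant fraction would leave the slope unchanged. We would need to miss progressively more, reaching about a third of the nuclei by the end, to explain the gap. With bright nuclei and confocal stacks spanning these small colonies, that is also unlikely.

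So we can conclude that both HCT116 and HT29 have a roughly 25% higher net growth rate on 2 kPa than on 0.2 kPa collagen-coated polyacrylamide, over 72 hours in 21% oxygen. With comparable coating, we can reasonably attribute that to substrate stiffness. The counts alone don't tell us whether cells cycle faster or survive better, and plastic serves as a reference because it also differs in surface chemistry.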